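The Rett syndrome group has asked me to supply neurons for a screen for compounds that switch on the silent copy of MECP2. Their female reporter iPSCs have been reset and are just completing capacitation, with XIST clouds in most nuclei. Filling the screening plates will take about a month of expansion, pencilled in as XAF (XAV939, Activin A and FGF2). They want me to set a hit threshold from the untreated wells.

Any threshold depends on that X staying silent until dosing, because spontaneous erosion could raise the background or mimic hits. I am therefore changing the expansion to E8, where XIST persists longer. XAF lets it drain away despite maintaining Wnt inhibition.

I will bank now and compare nuclei before and after expansion, calling erosion where XIST and H3K27me3 domains have both disappeared. XACT can linger on a newly inactive X, so it cannot decide this alone. Since E8's advantage is not widely established, I will also verify monoallelic MECP2 transcription before plating.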